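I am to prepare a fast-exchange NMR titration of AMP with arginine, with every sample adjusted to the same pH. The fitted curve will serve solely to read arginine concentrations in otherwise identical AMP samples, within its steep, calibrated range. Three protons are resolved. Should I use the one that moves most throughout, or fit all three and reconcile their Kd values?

The obvious worry is that arginine will change the pH, but adjusting every sample covers that.

More interesting is my reliance on one readout, since repeats can't reveal what another would have said. The network layer that best matches a brain region can replicate across listeners and still change with the comparison metric. Likewise, AMP's protons could give different Kd values, enough to upset an affinity ranking.

For that to hurt me, though, I would have to interpret Kd as an affinity. I am only converting a shift back into a concentration, using the same proton under the same conditions. Another proton might trace a different curve, but its own calibration would return the same concentration.

I'll follow the proton that moves most, fit its standards, and read the unknowns from that curve.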